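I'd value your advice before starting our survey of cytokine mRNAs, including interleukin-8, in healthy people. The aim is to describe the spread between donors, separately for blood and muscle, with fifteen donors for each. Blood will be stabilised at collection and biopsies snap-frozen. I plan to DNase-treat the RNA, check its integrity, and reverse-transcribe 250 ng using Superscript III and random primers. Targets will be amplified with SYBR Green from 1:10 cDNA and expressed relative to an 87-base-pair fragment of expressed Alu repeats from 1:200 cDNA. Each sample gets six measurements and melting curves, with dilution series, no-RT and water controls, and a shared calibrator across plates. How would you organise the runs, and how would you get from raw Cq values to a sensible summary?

Let's start with the reference. Alu repeats are so abundant in genomic DNA that we should expect some signal in no-RT and even water controls. Would it matter? A background five cycles later contributes roughly 3%, and seven cycles later under 1%. With DNase treatment and abundant Alu-containing RNA, we should clear that, checking at matched dilutions. The different cDNA dilutions add a constant offset of about 4.3 cycles, which cancels against a calibrator treated identically.

Next, some cytokines will be scarce in healthy muscle, where sampling noise could resemble donor variation. We use the dilution series to set a quantification limit and report results below it as censored, without assigning a Cq of 40.

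So the plan holds. We run each tissue separately, placing all fifteen donors in duplicate on each of three plates per assay, with the calibrator and controls. After checking melting curves and confirming efficiencies of roughly 90 to 110%, we calculate each log2 quantity as calibrator Cq minus sample Cq, multiplied by log2 of the amplification factor. We subtract the Alu value from the target value and average across plates, leaving one number per donor per gene.

For each tissue, we plot all fifteen values and report the geometric mean, log2 standard deviation and fold range, with technical variation alongside. Where values are censored, we give the fraction quantifiable and, if most are quantifiable, the median. In blood, the spread will partly reflect leukocyte composition, particularly neutrophils for interleukin-8.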